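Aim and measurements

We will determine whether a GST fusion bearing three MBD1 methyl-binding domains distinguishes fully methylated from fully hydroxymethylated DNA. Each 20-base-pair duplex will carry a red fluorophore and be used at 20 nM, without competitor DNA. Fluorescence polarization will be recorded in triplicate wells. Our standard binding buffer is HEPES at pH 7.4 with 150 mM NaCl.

Selectivity is conventionally judged at physiological salt alone, which risks a false negative here. In polarization measurements on short duplexes lacking competitor, this construct is nearly indifferent to methylation at 150 mM NaCl and clearly selective at 300–400 mM.

Since agreement between laboratories is incomplete, we will test our preparation at 150, 300 and 400 mM, titrating from low nanomolar to several micromolar against both duplexes. At each point we will subtract hydroxymethylated from methylated polarization. Subsequent measurements will use the salt concentration giving the largest difference.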